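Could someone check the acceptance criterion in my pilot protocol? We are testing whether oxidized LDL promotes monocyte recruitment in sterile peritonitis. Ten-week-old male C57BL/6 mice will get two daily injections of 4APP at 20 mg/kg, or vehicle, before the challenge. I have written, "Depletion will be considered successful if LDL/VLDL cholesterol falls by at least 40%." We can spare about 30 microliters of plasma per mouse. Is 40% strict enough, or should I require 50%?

Your mice could pass either threshold with no loss of oxidized LDL. The total is approximately the amount of LDL times its degree of oxidation, and in wild types a halving of the first can be offset by a near doubling of the second. Unchanged recruitment would then look misleadingly like a negative result.

Write this instead: "Depletion requires a decrease in oxidized LDL per mL of plasma exceeding a cutoff based on assay precision and variation among vehicle animals."

Your volume is enough for dot blots. Add EDTA and antioxidants at once, spot the same volume from every mouse, and detect oxidized phospholipids with E06, with anti-apoB on a duplicate membrane. Put native and oxidized LDL standards on both. Keep the E06/apoB ratio as a secondary readout, and verify it by measuring hydroperoxides per unit protein in pooled, gel-filtered LDL.

This expectation rests on little evidence, which your pilot can remedy. Still, plan a fallback that also lowers oxidation, such as Nox2-null mice, with drug and vehicle arms in each genotype.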